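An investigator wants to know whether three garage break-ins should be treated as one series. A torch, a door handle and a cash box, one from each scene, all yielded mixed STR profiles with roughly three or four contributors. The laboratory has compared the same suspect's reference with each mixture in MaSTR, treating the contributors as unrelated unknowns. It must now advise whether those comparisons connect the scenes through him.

Base each link on the Overall likelihood ratio (LR), although it is labelled "sub-sub-source".

A donor supplies one component, i, throughout a profile, so evidence multiplies over loci l, giving Πₗ LR(i,l). Beforehand, each of N positions is equally likely. Hence the LR for contributing at all is (1/N) × Σᵢ Πₗ LR(i,l), which is Overall.

The Simple ("sub-source") LR drops the fixed position. Overcounting by one can lift non-contributors above 1 at every scene, creating a false series, while Overall generally stays below or near 1. Evidence is limited, so test simulated non-contributors at each plausible N.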